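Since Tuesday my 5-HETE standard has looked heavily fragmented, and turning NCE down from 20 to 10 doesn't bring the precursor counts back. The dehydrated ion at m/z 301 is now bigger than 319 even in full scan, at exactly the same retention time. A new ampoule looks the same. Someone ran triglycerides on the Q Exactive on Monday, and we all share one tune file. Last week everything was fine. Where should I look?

Look at the source settings in the shared tune file, which was probably saved with Monday's triglyceride values. NCE only acts in the HCD cell, so a co-eluting 301 in full scan means 5-HETE is losing water on its way into the instrument. The matching retention time and new ampoule clear your standard.

The quickest check is to open raw files from last week and this week in FreeStyle or Qual Browser and compare the tune data, status log and scan headers, in this order:

1. Check the S-lens RF level, or funnel RF on some models. People raise it to transmit heavier ions, which can break fragile hydroxy acids. Restore last week's value, or start at 50 and work down towards 35.

2. Make sure in-source CID is 0 eV in both Tune and your method. When it is on, "sid=" appears in the scan filter.

3. Compare the capillary and auxiliary gas heater temperatures, since extra heat promotes water loss. Without the old values, try about 275 °C and 300 °C respectively at analytical flow rates. Restore any changed gas flows and spray voltage too.

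If several settings differ, tee the standard into your usual LC flow and reset them one at a time, letting temperatures settle. Watch both the 319 intensity and the 301/319 ratio. A little 301 is normal, so aim for last week's ratio.

If the settings all match, Monday's samples may have fouled the inlet, particularly if total signal is also down. Clean the sweep cone and ion transfer tube once cool, then run the negative-mode calibration. If that fails, ask the instrument manager to check the fore vacuum against last week's log and inspect the S-lens.

Once 319 recovers, put NCE back to 20. Going lower may gain little anyway, as lipid mediator spectra often barely change below about NCE 18, at least on the HF model. Save your own tune file and point your method to it. Rerun any samples measured since Tuesday, as their sensitivity will have suffered.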